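A hasty reader takes the confidence interval linking a weakly expressed gene to cancer survival as the whole uncertainty. Yet another standard quantification of the same patients' RNA can support a different conclusion, possibly because, when reads are scarce, the rules for assigning them matter as much as biology.

Brain imaging has a similar difficulty. The denoiser ICA-AROMA starts randomly, and rerunning it can change which cleaning pipeline looks best. Resampling participants from one run never reveals this. Both error estimates omit whatever was settled before the calculation began.

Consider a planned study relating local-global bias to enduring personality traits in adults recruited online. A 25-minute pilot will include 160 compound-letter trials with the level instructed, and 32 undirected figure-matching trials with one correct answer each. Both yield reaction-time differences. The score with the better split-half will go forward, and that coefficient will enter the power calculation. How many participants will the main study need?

The calculation rests on agreement within a single run, which counts any influence peculiar to that run as signal. Here the sitting corresponds to the one quantification or random start, although it is the people who may change, so reanalysis cannot substitute for another visit. The letters will probably win, their reliability will flatter them, and too few people will be recruited.

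Split-half and retest can order these scores oppositely. Directed bias is internally consistent but retests around 0.3–0.4, probably owing to transient states, and extra trials do not help. Matching reaction-time bias can, on limited evidence, retest near 0.7. A low split-half from 32 trials, even corrected, is too imprecise to exclude that.

Budget provisionally for matching, with retest of 0.6–0.7. Interleave 32 free-choice trials, repeat the pilot after a week, and bootstrap participants. Set recruitment from the resulting retest interval.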